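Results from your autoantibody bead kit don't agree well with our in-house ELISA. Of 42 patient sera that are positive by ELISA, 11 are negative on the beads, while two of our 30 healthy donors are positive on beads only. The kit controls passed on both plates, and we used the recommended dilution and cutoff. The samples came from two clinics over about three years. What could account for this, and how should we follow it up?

My best bet is that the assays differ in cutoff and antigen presentation. Two positives among 30 donors could be chance near a cutoff, but missing 11 of 42 needs explaining. Either assay could be wrong, and passing controls do not settle that.

First plot bead signal against ELISA value, marking clinic, collection date and plate. Discordant samples near both cutoffs suggest a threshold difference, which calls for validating cutoffs on a larger, independent set. Strong ELISA positives with baseline bead signals suggest different epitopes, so compare antigen source, isoform and the isotypes detected. Clustering by clinic or date points to handling or patient differences.

Next, rerun the 13 discordant sera and a few concordant ones in both assays from the same aliquots, especially if the ELISA results are old. Test the recommended dilution and further fourfold and sixteenfold dilutions, since a rising bead signal reveals interference or a hook effect.

If the misses remain unexplained, active complement may be blocking the detection antibody, which dilution can fail to reveal in weak sera. This affects only some assays, so check by comparing untreated aliquots with ones heated at 56°C for 30 minutes. Judge these against identically heated healthy sera, since heating can raise background.

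Include antigen-free ELISA wells and control beads. Signal on these indicates binding to blocker or surface, a likely explanation for the two donors, and calls for a different blocker or preadsorption. Inhibition by independently sourced soluble antigen supports real specificity.

Resolve remaining cases with a third method, such as immunoprecipitation or immunofluorescence, alongside the clinical diagnosis. Meanwhile, treat them as indeterminate, and send us the raw MFIs and lot number so we can check the kit.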